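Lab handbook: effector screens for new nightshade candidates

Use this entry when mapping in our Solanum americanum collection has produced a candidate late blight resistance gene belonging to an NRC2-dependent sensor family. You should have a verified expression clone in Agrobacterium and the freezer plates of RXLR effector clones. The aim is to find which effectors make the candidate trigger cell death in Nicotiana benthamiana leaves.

1. Sow nrc2/3/4 knockouts alongside wild type. A nightshade sensor can set off N. benthamiana's NRC helpers by itself, in which case a wild-type screen makes all effectors look positive.

2. Prepare 35S constructs of the NRCs from both species, so that you can compare pairings.

3. If the source accessions infiltrate well, shortlist effectors that kill resistant but not susceptible plants. This cuts the later workload.

4. Infiltrate the candidate alone into both N. benthamiana genotypes. If it is quiet and functional in wild type, screen there. If only wild type dies, keep the candidate and move to the knockout. Do not count on a weaker promoter or an extra donor helper, since both leave the responsible helpers in the leaf.

5. In the knockout, try each helper with and without the candidate, beginning with S. americanum NRC2. Choose one that leaves both spots healthy. Take most care here, because donor helpers can also cause death without an effector.

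6. Check that helper with a known compatible sensor and effector, because a broken helper would look quiet too.

7. Put candidate, chosen helper and one effector into every test spot on knockout leaves. Begin at an OD600 of 0.2 and read on day three. Leaving out the helper would hide true recognition.

8. Run candidate plus helper as the negative control, and the known pair plus helper as the positive. These reveal background death and unresponsive leaves, respectively.

9. Repeat hits with an unrelated sensor and the same helper. The tissue should survive if death depends on your candidate.

10. Infect stable transformants before claiming resistance, because a sensor can respond to overexpressed effectors without protecting the plant.

Repeat the pilot for every candidate. Support for this approach comes from very few sensors, and nobody knows how common the mismatch is.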